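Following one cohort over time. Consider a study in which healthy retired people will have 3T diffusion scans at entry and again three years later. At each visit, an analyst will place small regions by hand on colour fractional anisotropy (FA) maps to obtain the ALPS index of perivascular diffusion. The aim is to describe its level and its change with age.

In healthy older people, this placement reads about 0.1 higher than placement avoiding markedly unequal radial diffusion, although FA looks much the same. Unseen left–right fibres might account for the gap.

At every visit, copy the map and black out voxels whose middle-to-smallest eigenvalue ratio exceeds 1.8. Blinded to visit order, place regions on both versions, staying off the black voxels in the copy. Report level and change for both indices. Treat the masked results as a sensitivity analysis unless a multi-fibre model confirms that left–right fibres gather in the voxels removed.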